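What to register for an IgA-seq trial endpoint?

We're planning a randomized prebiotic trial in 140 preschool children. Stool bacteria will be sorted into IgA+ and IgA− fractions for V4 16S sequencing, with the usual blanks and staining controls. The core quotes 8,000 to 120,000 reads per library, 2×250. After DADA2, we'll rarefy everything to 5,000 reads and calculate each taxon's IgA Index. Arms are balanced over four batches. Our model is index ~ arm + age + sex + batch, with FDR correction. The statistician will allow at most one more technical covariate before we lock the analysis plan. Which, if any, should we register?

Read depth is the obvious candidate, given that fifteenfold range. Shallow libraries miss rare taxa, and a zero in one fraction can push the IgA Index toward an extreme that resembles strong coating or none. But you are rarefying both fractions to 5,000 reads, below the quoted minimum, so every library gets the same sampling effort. That settles the matter only if a child's two libraries reach the rarefying step on equal terms, and yours are denoised at their original depths. A taxon at 0.02% in both fractions has about 24 reads in a library of 120,000, but one or two in a library of 8,000, where DADA2 may well drop it. After rarefaction it can be present on one side and zero on the other, with no real difference in coating. Even a common taxon can be scarce in one fraction.

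The quantity to capture is thus which fraction was deeper, and by how much. Total depth misses that, as do sort purity and percent IgA+, and the batch term cannot absorb something that varies from child to child. Randomization makes systematic bias less likely, but the added noise could still obscure a treatment effect. How much it matters will only show in your data.

I would record log2(IgA+ reads / IgA− reads) before rarefying and register it as the extra covariate. Plot it by arm and batch, and keep the original model as a sensitivity analysis, in case the prebiotic itself shifts read yield.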